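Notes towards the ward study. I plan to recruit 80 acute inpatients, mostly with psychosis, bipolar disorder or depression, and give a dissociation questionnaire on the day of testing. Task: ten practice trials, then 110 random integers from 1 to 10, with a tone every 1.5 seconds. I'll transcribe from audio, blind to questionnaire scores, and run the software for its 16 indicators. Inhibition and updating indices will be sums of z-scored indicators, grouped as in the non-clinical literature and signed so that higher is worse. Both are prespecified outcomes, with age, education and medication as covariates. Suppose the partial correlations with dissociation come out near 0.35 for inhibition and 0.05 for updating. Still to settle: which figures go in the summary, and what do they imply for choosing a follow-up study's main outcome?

The tone does more than keep time, because pacing also pushes people towards habitual counting. That is part of the intended inhibition demand, but sedated or distracted patients may also skip beats, changing the sequence length and some indicators. To create a correlation of 0.35, such lapses would have to track both dissociation and the index strongly after medication adjustment. A 1.5-second pace is manageable for most patients, and practice helps, so I doubt this will dominate. Your recordings let you check omissions, while blind transcription keeps scoring errors from following questionnaire scores.

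Summing the indicators also does something besides reducing noise: it imposes a grouping from healthy people. Acute illness could change that grouping, for instance if perseveration drives the repetition measures. However, much of the clustering is built into the arithmetic, since several indicators count overlapping features of the same sequence. Counting and stereotyped pairs will still move the inhibition indicators, and uneven use of numbers will still move the updating ones. A wholesale rearrangement is unlikely. Check each index's internal consistency, but keep the prespecified scoring, as 80 patients would give an unstable new factor solution.

Put both figures in the summary, with the covariates named: a partial correlation of 0.35 for inhibition (rough 95% interval 0.14 to 0.53) and 0.05 for updating (roughly −0.18 to 0.27). Greater dissociation is associated with poorer inhibition scores, which survives correction for two outcomes. There is no clear association with updating, although a small one remains possible. Any claim that the two differ needs a direct test of dependent correlations, which will probably be near the significance threshold.

For the follow-up, make the inhibition index the primary outcome and keep updating as secondary. Since you are selecting the stronger result, plan for a smaller correlation, around 0.25, which needs roughly 130 patients for 80% power. An independent inhibition task would help show whether the finding extends beyond random generation.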